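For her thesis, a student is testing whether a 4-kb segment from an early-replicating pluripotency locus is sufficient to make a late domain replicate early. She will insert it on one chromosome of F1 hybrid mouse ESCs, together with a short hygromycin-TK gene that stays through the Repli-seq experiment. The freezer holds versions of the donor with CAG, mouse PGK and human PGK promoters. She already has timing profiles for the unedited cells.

1. Which donor should she thaw?

She should take human PGK and verify it by sequence. Mouse PGK seems the safe, moderate option, yet it can make a late domain replicate earlier, and CAG can push it further. Either could imitate or conceal her segment's activity. Human PGK leaves most sites undisturbed.

2. What condition comes with that choice?

The transcript must stay short. When driving something on the order of 100 kb, human PGK can advance timing as well. She needs a polyA signal, no long gene in the promoter's path, and allele-resolved nascent RNA sequencing to check termination with and without the segment. Should the segment increase transcription, she must delete the marker before claiming an independent effect.

3. How does she show that the marker is innocent?

The promoter ranking rests on a single locus, so she makes a matching insertion lacking the segment. With T = log2(early/late) in 50-kb bins, she calculates (T edited − T homolog) minus the parental difference, per bin and across the domain. This should not exceed variation among biological replicates, and multi-fraction Repli-seq makes that null more convincing. Otherwise, she excises or redesigns the cassette.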